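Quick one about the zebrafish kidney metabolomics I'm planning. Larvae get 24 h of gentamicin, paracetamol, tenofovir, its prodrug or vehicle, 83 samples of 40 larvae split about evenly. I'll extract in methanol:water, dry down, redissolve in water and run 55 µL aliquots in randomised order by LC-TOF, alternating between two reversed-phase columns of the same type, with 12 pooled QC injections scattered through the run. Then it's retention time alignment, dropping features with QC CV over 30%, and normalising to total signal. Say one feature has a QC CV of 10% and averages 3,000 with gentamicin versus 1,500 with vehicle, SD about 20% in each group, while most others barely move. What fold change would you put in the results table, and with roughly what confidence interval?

I'll start with what this workflow relies on. Reversed-phase profiling with total-signal normalisation is well suited to fluids like urine, where samples differ mainly by dilution and have broadly similar composition. Whole larvae bring yolk lipids and could change in bulk composition with treatment. But extracting in methanol:water and redissolving in water leaves much of that lipid behind, and you say most features barely move. The normalising total would have to shift twofold to create this result, and that would make the other features shift together too, so I can dismiss it.

Next I wonder about the two columns, which could differ in retention or response. Randomised order should spread both groups across them, so a proportional difference adds scatter while largely cancelling in the ratio. Assuming the scattered QCs sample both columns, their 10% CV also limits that difference to roughly 20% at most. Even a lopsided chance allocation would then bias the ratio by only several percent, and the scatter is already included in your group SDs.

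For the interval, 83 samples over five groups gives 16 or 17 each. The standard error of the log ratio is about 0.20 × √(2/16.5), or 0.07. Multiplying by a t value of 2.04 gives 0.14, a factor of 1.15 either way. I wouldn't add the QC variation, because the 20% already contains it.

I'd report a 2.0-fold increase with gentamicin over vehicle, with a 95% confidence interval of roughly 1.7 to 2.3.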